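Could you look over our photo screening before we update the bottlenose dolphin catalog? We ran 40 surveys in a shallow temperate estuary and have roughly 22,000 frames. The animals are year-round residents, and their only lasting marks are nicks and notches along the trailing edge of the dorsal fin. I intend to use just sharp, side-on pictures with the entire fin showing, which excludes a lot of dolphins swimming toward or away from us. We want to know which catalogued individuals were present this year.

Go ahead with that screen. A side-on requirement costs you evidence when animals are recognized by sunken body scars, such as healed cookiecutter bites, whose relief can be clearer from an oblique position. Your dolphins' only lasting marks are on the fin edge. You are therefore matching an outline, and turning it away from the camera compresses it and hides small notches.

Sort the frames by encounter and individual. Rate focus, contrast, angle, and fin visibility together, and retain the sharp, nearly perpendicular pictures in which the whole fin is large enough to read. Rate distinctiveness separately, so that a dramatic notch does not earn a bad photograph a pass.

Take each dolphin's best frame from each encounter and compare the number, shape, and spacing of its notches with the catalog. Have two people agree on every match. Before assigning a new number, consider whether a known fin has gained a fresh nick. The confirmed matches give you this year's list, with no need to work through the head-on and tail-on shots.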